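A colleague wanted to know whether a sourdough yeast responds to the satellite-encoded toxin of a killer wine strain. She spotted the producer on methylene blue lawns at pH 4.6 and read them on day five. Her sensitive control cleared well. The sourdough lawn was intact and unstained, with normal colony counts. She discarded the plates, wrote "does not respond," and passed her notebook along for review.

Her work supports a narrower entry: "no killing detected; morphology not assessed." Every measurement concerned growth or survival. A yeast can pass them all and later develop a white, raised halo rich in elongated cells. The sensitive control shows that the toxin was active, but says nothing about this possibility.

She should repeat the assay with three changes. First, she should keep the plates and record rings until a known halo-forming pair has developed its own. Lacking such a pair, she can try alternate days for two weeks, an untested schedule.

Second, she should add a cured producer, verified to lack both the satellite RNA and killing activity. Nutrition and temperature can also elongate cells, so a halo around both spots would not implicate the toxin.

Third, she should count elongated and normal cells beside each spot and in distant lawn, using one shape criterion, and compare the ratios across about ten independent replicates.

Her isolate may still prove negative. She can write "no response detected" once inhibition, death and shape change all remain absent.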